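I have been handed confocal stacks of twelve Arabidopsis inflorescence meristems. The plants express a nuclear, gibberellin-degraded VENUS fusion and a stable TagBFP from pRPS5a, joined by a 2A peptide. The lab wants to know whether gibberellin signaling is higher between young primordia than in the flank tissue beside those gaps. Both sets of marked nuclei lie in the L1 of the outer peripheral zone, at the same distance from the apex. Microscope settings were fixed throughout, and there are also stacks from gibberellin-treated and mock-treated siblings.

Before I read a low VENUS/TagBFP ratio as high signaling, I should check where the comparison falls. With this promoter and fluorophore pair, the ratio drops at the center of the inflorescence meristem even when VENUS has no degron. A comparison of stem cells with the periphery would therefore need a baseline mapped in a nondegradable line.

All my nuclei are in the outer peripheral zone, where that baseline is nearly even. The central drop enters neither side of the comparison, so I can use the ordinary ratio without correction.

1. I will segment the marked nuclei on TagBFP, so that cells with very little VENUS are still counted. I will subtract background from both channels and exclude saturated nuclei.

2. I will calculate R = VENUS/TagBFP for each nucleus, staying within the L1.

3. I will align the meristems on their centers and by primordium position, so that I compare gaps of equivalent age.

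4. For each plant, I will divide the median R between primordia by the median R in the neighboring flank. I will average these twelve quotients and bootstrap plants for a confidence interval, since nuclei from one meristem are not independent replicates.

5. I will confirm that R is lower in the gibberellin-treated siblings than in the mock-treated ones.

6. For the figure, I will display the marked regions as C − R, with a single constant C larger than every ratio, so that higher values mean more signaling.

If the sensor responds to treatment and the interval lies convincingly below one, I will report higher gibberellin signaling between primordia. I will keep to the word "signaling," because degradation depends on receptors as well as hormone concentration. The stacks I already have are enough for this job, so I can start segmenting today.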